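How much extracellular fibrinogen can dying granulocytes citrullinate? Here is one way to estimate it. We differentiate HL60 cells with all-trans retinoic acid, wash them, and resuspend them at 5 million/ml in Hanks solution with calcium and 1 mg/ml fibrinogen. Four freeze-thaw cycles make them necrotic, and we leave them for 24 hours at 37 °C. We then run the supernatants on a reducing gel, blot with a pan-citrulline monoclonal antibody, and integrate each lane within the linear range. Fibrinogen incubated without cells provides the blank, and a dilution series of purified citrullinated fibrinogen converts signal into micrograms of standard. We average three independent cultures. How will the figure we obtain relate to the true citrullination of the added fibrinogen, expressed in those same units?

At the first thaw, a cell's peptidylarginine deiminase passes from submicromolar calcium into millimolar calcium and switches on. Its nearest substrates are the cell's own histones, vimentin, actin and other proteins. Over the following minutes and hours it modifies these as well as fibrinogen, until oxidation and proteolysis inactivate it. The lack of reductant may limit the true yield, but that is not itself a measurement error.

The cells are unlikely to contribute appreciable fibrinogen, but their other proteins matter. Five million cells contain roughly 0.3–0.5 mg of protein, against 1 mg of added fibrinogen, and much of it stays in the supernatant. A pan-citrulline antibody detects these modified proteins too, and whole-lane integration counts them all. The cell-free blank subtracts none of this, so the excess could rival or exceed the fibrinogen signal. Selecting bands would only partly help, because vimentin and actin run near the fibrinogen chains.

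Meanwhile, fibrinogen spends a day among released granule proteases. Large fragments still count in the lane, but small peptides run off the gel. This offsets some of the excess, although cellular proteins are also cleaved and there is no reason for the errors to balance.

The figure will most likely overestimate fibrinogen citrullination, because it measures all recovered citrullinated protein in fibrinogen equivalents. Identically lysed cells without fibrinogen would reveal the approximate background. A better estimate requires immunoprecipitating fibrinogen before blotting, or using an antibody specific for citrullinated fibrinogen, with a total-fibrinogen blot and spiked standard to check recovery.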